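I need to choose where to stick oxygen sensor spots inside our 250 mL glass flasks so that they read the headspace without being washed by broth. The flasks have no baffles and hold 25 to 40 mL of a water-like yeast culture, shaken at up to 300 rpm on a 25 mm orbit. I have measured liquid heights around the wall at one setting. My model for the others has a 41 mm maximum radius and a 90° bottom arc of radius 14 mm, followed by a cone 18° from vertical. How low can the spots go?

Your present model could put the spots under the wave. Its arc and cone meet at a slight corner, which can make the predicted crest and trailing edge too low by up to some 15 mm. Estimating the error from the tiny wall displacement gives false reassurance, probably because it ignores the disturbance to liquid moving past.

First, and above all, eliminate that corner. Lengthen the arc to 90° + α, or 108°. For your corner radius r and maximum radius R, the cone then starts at height r(1 + sin α) = 18.3 mm and radius R − r(1 − cos α) = 40.3 mm.

Second, recompute using volume of fluid, k-ω SST and cells of about 140 µm at the glass. Drive the liquid with a rotating horizontal acceleration of (2πn)²d₀/2. At n = 5 revolutions per second and orbit diameter d₀ = 0.025 m, that is 12.3 m/s².

Third, read off the heights where liquid fraction crosses 0.5, by angle from the centrifugal force. Work inward from 0.05 to 1 mm off the wall, passing any constant-height film signal until the bulk contour is steady.

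Fourth, at your measured setting, assess the front, crest and tail in turn. Expect a crest shortfall of no more than about 3 mm. The tail is hardest to locate, but if it sags and forms a step around 18 mm, recheck the geometry before touching contact angle, surface tension or film resolution.

Fifth, verify total viscous plus turbulent dissipation using P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2), with Re = ρnd²/η, d = 2R, fill volume V, density ρ and viscosity η in SI units.

Now simulate 40 mL at 300 rpm. Put each spot's lower edge above that crest, adding 3 mm for model bias and further clearance for splashes. Do not simply add 15 mm to the old predictions, because how the corner's effect varies with fill and speed is not established. Confirm the position with dyed water in one flask.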